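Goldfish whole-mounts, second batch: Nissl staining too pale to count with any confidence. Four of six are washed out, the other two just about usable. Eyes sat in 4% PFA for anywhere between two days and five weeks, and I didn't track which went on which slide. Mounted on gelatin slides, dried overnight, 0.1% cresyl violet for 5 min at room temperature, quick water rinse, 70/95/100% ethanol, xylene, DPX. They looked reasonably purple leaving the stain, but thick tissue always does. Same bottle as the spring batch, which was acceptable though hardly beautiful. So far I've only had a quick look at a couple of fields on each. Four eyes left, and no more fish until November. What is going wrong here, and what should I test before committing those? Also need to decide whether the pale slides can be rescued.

My best bet is understaining, with the alcohols stripping what little dye got in. Five minutes at room temperature is light for a whole-mount, and 70% ethanol differentiates quickly. Next come long fixation, which weakens Nissl staining, and an ageing or overly acidic stain.

First, scan each slide properly, focusing through the ganglion cell layer. Check that it faces up and isn't hidden under vitreous. Suspect vitreous if the periphery stains well but the centre or horizontal meridian is faint, and clean those areas carefully on the remaining eyes. Treat faint patches as missing data, since counts there will be falsely low.

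The slides can probably be rescued, so make them your test material. Soak one pale slide in xylene until the coverslip slides off, possibly taking days, clear the remaining DPX in fresh xylene, and rehydrate. Stain for 15 to 20 minutes in filtered cresyl violet at 37 to 40°C, pH about 3.7 to 4. Rinse, give only a few dips in 70% and 95%, then two changes of 100% and xylene. Check under the microscope between steps.

If colour disappears in the alcohols, shorten them further. If cells never darken, try fresh stain on a second slide. If that also fails, suspect fixation and extend staining to 30 to 60 minutes.

Move the remaining eyes into PBS with 0.02% azide at 4°C now, recording fixation times if known. Once restaining works, try one retina before committing the other three.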